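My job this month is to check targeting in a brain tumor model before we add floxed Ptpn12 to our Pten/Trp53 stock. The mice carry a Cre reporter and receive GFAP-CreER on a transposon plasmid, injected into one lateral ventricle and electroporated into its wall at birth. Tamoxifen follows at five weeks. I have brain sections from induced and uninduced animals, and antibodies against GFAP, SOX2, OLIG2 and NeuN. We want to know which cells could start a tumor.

These genes make me think of angiosarcoma. An inherited GFAP-CreER transgene can be active in a small minority of skin endothelial cells. Pten/Trp53 deletion doesn't expose that activity, but taking out Ptpn12 as well can bring vascular tumors to nearly the whole cohort. With such a line, I'd need CD31 staining and a vessel-by-vessel hunt for rare labeled cells.

But where is the Cre in our animals? It arrives on a plasmid delivered to the ventricular wall, so it stays with the electroporated cells and their descendants. Skin endothelium has the floxed alleles and will see tamoxifen, but it has no recombinase to activate. That route to skin tumors is closed.

I'll map the brain in the normal way. I'll take evenly spaced sections through the ventricular zone, adjacent tissue and olfactory bulb, and record what proportion of reporter-positive cells carries each of my four markers. I'll summarize by mouse and use the uninduced brains to judge leak. That will give us the candidate cells of origin without adding a skin series.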